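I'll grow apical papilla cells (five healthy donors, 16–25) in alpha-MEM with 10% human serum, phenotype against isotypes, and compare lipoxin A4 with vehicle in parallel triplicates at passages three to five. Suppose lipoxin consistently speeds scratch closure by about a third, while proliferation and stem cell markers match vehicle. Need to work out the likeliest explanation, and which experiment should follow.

A scratch assay works best with robust adherent cells, such as fibroblast or epithelial lines, that form an even layer, stay attached beside the wound and behave consistently between passages. I need to ask whether primary apical papilla cells share those properties.

Stability is my first question, because primary cells eventually senesce and lose stem cell character. Could time in culture produce this result? Passages three to five are early for cells from donors this young, and lipoxin and vehicle are compared in parallel, so both have the same culture history. Ageing would have to differ systematically between sister wells to create a one-third advantage. Matching proliferation and markers give no hint of that. Passage might alter the size of the response, but it is a poor explanation for its existence.

The method also relies on gap filling mainly reflecting movement. These cells adhere and crawl much like fibroblasts, so they suit it, although they will also divide in 10% human serum. Division will contribute to closure in both arms, but explaining the difference would require substantially more of it with lipoxin, and proliferation matches vehicle. Their tendency to enter the gap individually makes open area a better measure than edge position, without undermining the comparison.

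My reading is that lipoxin increases migration while leaving growth and the measured stem cell phenotype intact, most plausibly through its receptor ALX/FPR2. I would next repeat the scratch with vehicle, lipoxin, the antagonist WRW4 alone, and lipoxin after WRW4 pretreatment at around 10 µM, confirming receptor expression by flow cytometry. If the antagonist removes the advantage without slowing baseline closure, that supports receptor-mediated migration, which FPR2 knockdown could confirm. Time-lapse imaging of the same wells would show whether the cells move faster or simply hold a straighter course.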